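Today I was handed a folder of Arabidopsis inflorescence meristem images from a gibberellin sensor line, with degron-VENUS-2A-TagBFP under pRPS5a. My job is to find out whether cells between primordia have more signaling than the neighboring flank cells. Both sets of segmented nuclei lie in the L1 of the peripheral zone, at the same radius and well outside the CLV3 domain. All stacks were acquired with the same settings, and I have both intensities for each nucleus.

I should compare the VENUS/TagBFP ratios directly. This reporter design needs a nondegradable baseline when the meristem center enters the comparison, since the ratio sags there even without a degron and can mimic signaling. Both of my groups sit in the periphery, where the degron-free ratio is nearly even, so that drop cannot create a difference between them.

I will take the median ratio for each group in each plant and run a paired comparison across plants. If the ratio is lower between primordia, I will read that as higher gibberellin signaling there.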